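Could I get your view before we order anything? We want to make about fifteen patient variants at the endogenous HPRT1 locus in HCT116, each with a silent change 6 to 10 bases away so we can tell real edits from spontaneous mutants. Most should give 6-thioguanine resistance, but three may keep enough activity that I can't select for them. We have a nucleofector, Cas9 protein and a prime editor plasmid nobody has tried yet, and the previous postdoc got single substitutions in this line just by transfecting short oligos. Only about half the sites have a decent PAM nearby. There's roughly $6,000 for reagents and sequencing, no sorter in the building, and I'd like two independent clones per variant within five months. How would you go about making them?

I'd use Cas9 with oligo donors where a guide cuts within about 10 bases, and prime editing elsewhere. HCT116's mismatch repair defect favors prime editing, and HPRT1 is single copy.

1. Clear existing mutants with five days in HAT, then two in HT, and run a 6-thioguanine kill curve around 5 to 10 µg/mL.
2. Nucleofect 200,000 cells with roughly 40 pmol Cas9, 80 pmol guide and 100 pmol of a 100-base donor. Let the silent change disrupt the PAM or seed, avoiding splice signals.
3. Pilot prime editing now at two sites, with three pegRNAs each. Edits 20 bases or more downstream of the nick are sometimes reachable.
4. Transfect in duplicate for independent clones, and wait seven days before selecting so existing enzyme decays. Sequence 8 to 12 clones per variant, since indels also survive.
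5. For the three unselectable variants, sequence pools first, then clone by limiting dilution. At 10% editing, screen about 48 each.

Allow roughly $3,000 for editing reagents, $2,000 for sequencing and $1,000 for repeats.

For unreachable, selectable sites, fall back on oligos alone, 25 to 40 bases with the variant centered. Expect rare edits, spontaneous mutants and marker loss from trimming. To limit that loss, put the silent change in the 5′ arm and make the three linkages immediately 3′ of it phosphorothioate, checking the benefit at one site first. Unreachable, unselectable sites would need a PAM-relaxed editor, so design those three first.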